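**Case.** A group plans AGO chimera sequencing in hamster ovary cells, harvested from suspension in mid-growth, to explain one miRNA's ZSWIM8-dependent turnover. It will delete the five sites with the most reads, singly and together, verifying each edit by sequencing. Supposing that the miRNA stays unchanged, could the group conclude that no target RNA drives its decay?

**Analysis.** The candidates are chosen on an upstream event, although the claim concerns a downstream one. A strong first step can coexist with a failed second step. Thus B cells can signal vigorously just after cytokine exposure, while a truncated receptor suppresses their later response.

Here the upstream event is binding. High counts can overrate a site as a trigger, probably because they don't report the 3′ pairing that reshapes AGO. The result would show only that these five sites are dispensable. Since laboratories' findings conflict, the value of counts needs testing in these cells.

The group should return to every site with evidence of binding. It should require a perfect seed match, no mismatch run longer than seven after it, six adjacent pairs within the miRNA's last 13 nucleotides, and conservation of both paired regions. It should then sort by predicted binding energy of the 3′ region only, confirm that known triggers score well, and test the leading three.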